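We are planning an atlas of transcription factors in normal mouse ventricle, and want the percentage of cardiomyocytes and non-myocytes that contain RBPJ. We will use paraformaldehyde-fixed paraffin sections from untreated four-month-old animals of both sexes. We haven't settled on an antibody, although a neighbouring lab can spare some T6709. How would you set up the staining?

A census like yours treats every unstained cell as lacking the target. That holds only if the label responds to the target in all its states, since anything in an unrecognised state drops out of the count. Plankton ecologists face this with a symbiont of diatoms, normally counted on filters by its orange glow. In some blooms it glows red like its host's chloroplasts, for unknown reasons, and inhabited cells look vacant.

Your apparently vacant cells would be those with little Notch activity, which describes much of a resting adult ventricle. The borrowed clone can give almost nothing there, while staining strongly after injury or forced Notch signalling. Your atlas could end up listing a widespread protein as rare.

T6709 thus appears to show Notch-activated RBPJ, although the molecular reason isn't established. For presence, buy a total-RBPJ antibody such as Cell Signaling's rabbit D10A4. Retrieve with heat at pH 9, block in 5% BSA, and start at 1:300 overnight at 4°C. Assign nuclei using mouse anti-α-actinin, wheat germ agglutinin and DAPI. Not every lab finds the same difference between clones, so accept the aliquot and compare the two on neighbouring sections. Before counting, confirm that D10A4 gives clear nuclear staining in both cell classes.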